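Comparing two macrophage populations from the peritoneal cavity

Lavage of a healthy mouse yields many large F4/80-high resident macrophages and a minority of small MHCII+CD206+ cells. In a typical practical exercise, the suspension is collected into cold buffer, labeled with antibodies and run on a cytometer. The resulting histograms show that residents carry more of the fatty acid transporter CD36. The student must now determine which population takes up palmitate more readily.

The histograms invite the wrong answer. It is the smaller, dimmer population that accumulates more of the palmitate analog BODIPY C16. An antibody applied to chilled, intact cells sees only exposed receptor, and MHCII-high macrophages expose more CD36 within 20 minutes at body temperature. Release from an internal store is a plausible but unproven explanation.

Begin by forming a prediction from the cell's wider metabolism. Stain a fixed, permeabilized sample for two hours at 4 °C with Fc block, using both CD206 and MHCII to resolve the minority. These cells are richer in catabolic CPT1A and SDHA, whereas residents are richer in anabolic ACC1 and G6PD. Consult transcript data where available: Cd36 and its regulator Pparg are both higher in MHCII+ cells. Such agreement should override the surface histogram.

Next, measure the difference. Suspend one million living cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After 20 minutes at 37 °C, wash twice with cold BSA buffer, apply viability and surface stains, and acquire without delay. Treat the two populations from each mouse as a pair.

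Then test the receptor stain itself on two aliquots, one held cold and one warmed for 20 minutes. Subtract background from both CD36 intensities and divide warm by cold. A quotient above one suggests that chilling understates availability. Calculate it separately for each population, or the numerous residents may conceal the shift.

Finally, inspect the mitochondria. The high-uptake cells should show greater membrane potential with comparable mass, consistent with more active catabolism.

Other tissues and inflamed cavities require fresh testing. Even enzyme profiles can mislead, as maturing small intestinal macrophages accumulate metabolic proteins while their mitochondrial mass and potential fall. Uptake alone demonstrates neither oxidation nor a role for CD36, the latter requiring blockade or deletion.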